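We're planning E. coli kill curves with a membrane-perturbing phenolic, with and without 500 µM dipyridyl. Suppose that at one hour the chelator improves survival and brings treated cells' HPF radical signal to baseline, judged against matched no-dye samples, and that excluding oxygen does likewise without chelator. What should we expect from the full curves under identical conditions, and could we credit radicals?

Fluorescence from the phenolic itself might worry a reader, but the no-dye samples account for it.

Inferring a mechanism from an inhibitor goes wrong when the inhibitor fails to suppress its target during treatment. With some membrane damage, normally harmless dipyridyl can instead increase radical signal, DNA breaks and death. Labs get differing results, which is why each compound needs checking. Your supposition already includes that check: the signal falls in co-treated cells, and oxygen removal agrees.

The ordinary interpretation therefore holds. Expect the dipyridyl curve to lie above the other around one hour, although one time point can't tell you how long protection lasts. Run the curves as planned, and report the rescue as evidence that radicals contribute to killing.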